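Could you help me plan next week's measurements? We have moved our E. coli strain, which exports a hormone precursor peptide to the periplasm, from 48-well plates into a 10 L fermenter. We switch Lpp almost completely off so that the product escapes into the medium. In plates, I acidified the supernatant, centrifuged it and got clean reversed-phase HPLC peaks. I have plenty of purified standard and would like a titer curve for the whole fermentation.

Most people would reuse the plate assay with a spike check. In your fermenter it could miss nearly everything, probably because shed membrane vesicles enclose the peptide and resist acid. A free spike cannot reveal that.

Instead, heat unfiltered, untreated supernatant in SDS buffer and run Tricine gels with your standards. Quantify the intact Coomassie band within their linear range. Micrograms divided by microliters of original supernatant gives g/L. Evidence for this failure is narrow, so compare HPLC on early, middle and late fermenter samples, switching only if they agree throughout.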